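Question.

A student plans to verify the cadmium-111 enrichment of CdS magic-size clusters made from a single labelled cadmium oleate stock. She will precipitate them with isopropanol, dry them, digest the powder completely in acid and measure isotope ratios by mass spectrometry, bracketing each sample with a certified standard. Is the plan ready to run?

Model answer. Instrumental mass bias is the obvious concern, and the bracketing standard corrects it.

The plan also purifies an easily altered species, which misleads whenever the measurement distinguishes the original from its products. Oleate-capped clusters can partly become quantum dots during purification, and temperature can switch their isomer even when dry. Laboratories report mixed results, so structural work calls for phenylacetate ligands, temperature control and spectra checked before and after washing.

Those changes may well occur here, but clusters, dots and both isomers all draw their cadmium from one stock. They therefore have the same enrichment, and digestion erases their structural differences. The plan is ready: she should precipitate, dry, digest and report the corrected ratio as usual.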